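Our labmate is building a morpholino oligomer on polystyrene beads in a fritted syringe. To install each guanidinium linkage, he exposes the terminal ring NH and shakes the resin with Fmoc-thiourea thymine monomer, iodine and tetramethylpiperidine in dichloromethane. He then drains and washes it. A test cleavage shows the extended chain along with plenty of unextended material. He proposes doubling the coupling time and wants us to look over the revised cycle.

Extra time will not recover monomer that the base has consumed. Tetramethylpiperidine (TMP) is hindered, but it is still a secondary amine, and it captures the carbodiimide intended for the resin-bound NH. The resulting adducts are the main side products. Because they form in solution and drain away, a test cleavage can look merely incomplete. He can search the drained liquid for a neutral mass 107.16 Da above that of the thiourea.

The cycle needs N-ethylmorpholine in place of TMP. This tertiary amine gives no stable adduct, and a generous excess improves coupling without stripping Fmoc.

He should swell the resin in dry dichloromethane, add iodine, add N-ethylmorpholine, and add the thiourea last. Reasonable starting amounts, relative to thiourea, are 1.2 equivalents of iodine and 10–20 of base. After shaking at room temperature, he should confirm extension with another test cleavage.

These couplings should stay manual, since precipitated sulfur can block synthesizer tubing. Experience on resin is limited, so going beyond four guanidinium linkages, or beyond thymine and adenine, calls for a pilot.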